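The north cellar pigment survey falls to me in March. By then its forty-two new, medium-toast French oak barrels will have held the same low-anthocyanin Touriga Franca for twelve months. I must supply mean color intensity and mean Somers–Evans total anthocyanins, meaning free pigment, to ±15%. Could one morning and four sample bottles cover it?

Somers–Evans anthocyanins in such wine differ between barrels about ten times more than color does, with a relative standard deviation (CV) of 30–50%. My four bottles would cover only color.

Using n = (t × CV/15)², with 95% Student's t at n − 1 degrees of freedom, a 40% CV means thirty barrels.

Before opening that many, I'll draw twice from six in February and add the pH-differential assay, another pigment measurement. It can reach 3–10% in other aged reds, though ours might not oblige. If draws agree and it proves tighter, I'll switch and recalculate. If barrels differ widely by both, I'll book dozens.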